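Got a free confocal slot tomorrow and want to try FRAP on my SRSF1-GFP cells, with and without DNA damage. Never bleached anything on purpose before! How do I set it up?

Use glass-bottom dishes at 37°C, a 63x objective and the FRAP wizard. Choose a 1 to 2 µm circle, take ten prebleach frames at about 1% 488 power, then bleach at 100% for a few iterations, aiming to lose about 70%. SRSF1 recovers in seconds, so crop tightly and image every 100 to 200 ms for 30 to 60 seconds.

Practise on a spare dish, then collect 15 to 20 cells per condition, keeping spot size constant and treating speckles and nucleoplasm separately. For damage, try 20 µM etoposide for an hour against DMSO. Leave out Hoechst and the 405 laser, which can damage your controls.

Subtract background, divide by whole-nucleus intensity to correct for fading, and normalise to prebleach. Then compare half-times and mobile fractions.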